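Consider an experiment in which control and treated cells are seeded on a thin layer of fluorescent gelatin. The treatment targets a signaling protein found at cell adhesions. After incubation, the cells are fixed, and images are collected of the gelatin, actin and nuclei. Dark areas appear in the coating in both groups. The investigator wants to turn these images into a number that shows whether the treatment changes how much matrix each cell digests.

A pixel darkens when gelatin leaves it, whether by proteolysis or by pulling. With digested area D, torn area T and N cells, a threshold therefore measures (D + T)/N, whereas we want D/N.

If treatment changes adhesion or contractility, T can differ between groups and will not cancel. Since each cell may digest well under one percent of a field, one modest tear can rival D and erase or reverse an inhibition.

Darkness cannot separate the terms, and neither can size, because digested spots merge. However, pulling piles material up, while digestion removes it. Hence we inspect raw images from every condition blind, marking sharp gaps beside bright folds as tears and rimless spots near actin puncta as digestion.

Tears and folds also distort the background, so we exclude them before estimating it. We then apply one threshold and calculate D/N per coverslip, taking both quantities from the remaining regions. Because exclusion selects cells, we report T, the fraction of cells lost, and results with and without exclusion.

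This classification is reasoned rather than validated. To test it, add GM6001, under which D should largely vanish and T persist. If the terms remain inseparable, the condition is unquantifiable.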